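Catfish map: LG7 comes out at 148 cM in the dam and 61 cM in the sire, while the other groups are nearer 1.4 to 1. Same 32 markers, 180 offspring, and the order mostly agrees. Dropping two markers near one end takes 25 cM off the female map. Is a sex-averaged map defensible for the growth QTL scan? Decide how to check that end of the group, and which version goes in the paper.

A sex-averaged map is defensible for an initial scan, but use cleaned sex-specific maps for the reported analysis. Even without those two markers, LG7 is about 123 versus 61 cM if the male length holds, so they explain only part of the excess.

Genotyping error or misplacement is the likeliest cause of that 25 cM. Inspect both markers' raw calls, missingness and segregation, especially the dam's genotypes, then list the offspring recombinant there. Tight double crossovers or recombinants concentrated in poor samples indicate bad calls, which should be rescored or set to missing. Crossovers that vanish on rippling the last six to eight markers indicate misordering. Clean switches supported by both markers favour real recombination. Errors at a terminal marker mimic single crossovers, so check positions against an assembly if available, and retype about 20 recombinants with another assay if doubt remains. Also compare lengths between the outermost markers informative in both parents, since the sire's map may simply cover less.

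Keep the two markers if they pass, and otherwise drop them. Scan maternal and paternal effects separately on one shared order, with 1,000 permutations for thresholds.

Publish those female and male maps, and put the averaged map and the LG7 scan with and without both markers in the supplement. Treat any peak that depends on them as provisional.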